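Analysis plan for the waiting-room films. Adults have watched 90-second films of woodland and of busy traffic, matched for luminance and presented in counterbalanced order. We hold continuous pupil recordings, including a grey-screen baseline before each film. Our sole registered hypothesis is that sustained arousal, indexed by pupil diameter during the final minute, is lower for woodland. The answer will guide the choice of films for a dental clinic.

We will subtract each trial's baseline, average diameter from 30 to 90 seconds, and compare woodland with traffic within participants. Full traces will accompany the estimate.

Omitting the start of a recording causes trouble when the question covers the overall response to a stimulus, since luminance-matched categories can diverge within about half a second and a brief constriction can go unseen. Our hypothesis concerns only the level maintained in the final minute, long after such transients. The conventional late window therefore measures what we need, and we will use it unchanged.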